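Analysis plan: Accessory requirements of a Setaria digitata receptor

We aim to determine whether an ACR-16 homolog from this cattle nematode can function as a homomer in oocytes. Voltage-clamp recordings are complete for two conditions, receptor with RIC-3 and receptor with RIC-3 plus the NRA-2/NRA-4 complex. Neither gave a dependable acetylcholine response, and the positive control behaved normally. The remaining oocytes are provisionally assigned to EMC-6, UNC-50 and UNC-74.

NRA-2 and NRA-4 have only been injected together, so both remain candidates. Either can rescue a receptor that stays almost silent with the pair. That evidence comes mainly from one receptor, and we will check it directly here.

We will reassign most oocytes to receptor and RIC-3 plus exactly one of NRA-2, NRA-4 or EMC-6, retaining the RIC-3 baseline and positive control. UNC-50 and UNC-74 have less support and will wait. Each 50 nL injection will contain 12.5 ng of each cRNA.

Peak responses to 100 µM acetylcholine will be measured in 12 to 15 oocytes per condition, continuing through day three or later. Comparisons with baseline will be made within each day. Even tens of nanoamperes will count as rescue if the increase recurs in a second batch.

The best single addition will then become the reference, and each further protein must improve on it to stay. If all single additions fail, we will try pairs, equalizing total RNA with an unrelated cRNA to separate interference from overload.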